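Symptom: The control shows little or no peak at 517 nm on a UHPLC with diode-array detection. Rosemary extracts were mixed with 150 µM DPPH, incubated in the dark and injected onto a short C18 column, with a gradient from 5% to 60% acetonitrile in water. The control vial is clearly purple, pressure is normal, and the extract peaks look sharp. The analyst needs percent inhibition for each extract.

Most people first make fresh reagent or shorten the run. Neither is likely to help, because the water-rich separation itself converts the radical to its reduced form, DPPH-H. Water content matters much more than run time, and the peak can vanish even at 1 mM. You probably need far more DPPH.

1. Leave acid out of the eluent, since it can add peaks and spoil the separation of the two forms.
2. Inject DPPH alone in methanol at 0.5, 1, 1.5, 2, 2.5 and 3 mM, with your exact gradient and injection volume.
3. Integrate the radical at 517 nm and DPPH-H at 330 nm. DPPH-H elutes earlier and has no 517 nm band.
4. Plot the radical/DPPH-H area ratio against concentration, and choose a concentration on the plateau after excluding detector saturation. This is the decisive step. Try 2.5 mM first, but that figure rests on limited evidence and may not transfer to your instrument.
5. Scale up the samples. Five volumes of 3 mM DPPH plus one volume of extract give 2.5 mM. Use solvent in place of extract for the control, incubate equally, and dilute strong extracts.
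6. Calculate inhibition at 517 nm as 100 × (control area − sample area)/control area.
7. Inspect the calibration intercept, even if R² is high. In principle, a fixed loss L at concentration C inflates inhibition by C/(C − L). For absolute values, convert areas to concentrations first, staying within the calibrated range.
8. Mix DPPH with an inactive compound such as flavone. Neither peak should change. If possible, also confirm that a less aqueous start gives similar inhibition.

Repeat the concentration series whenever the column, gradient or injection volume changes.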